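Bacteria exposed to methylglyoxal, a component of manuka honey, often start growing sooner if catalase is present. Why is uncertain, but catalase is supposed to reveal the contribution of a different component, peroxide. Crediting all the lost inhibition to the honey's peroxide can thus overstate its importance.

Drugs that block cellular recycling make fluorescent reporter spots pile up. With long exposure, counts can shift even in mutants that lack the pathway, possibly through other disturbances, and any added spots pass for recycling. In each assay, a tool's side activity is booked to its intended target.

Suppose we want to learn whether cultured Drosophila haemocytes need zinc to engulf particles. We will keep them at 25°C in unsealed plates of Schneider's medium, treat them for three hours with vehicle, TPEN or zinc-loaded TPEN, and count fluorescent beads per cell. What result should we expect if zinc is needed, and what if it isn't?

This assay too relies on one tool having one action. Copper is its counterpart to methylglyoxal, and should be suspected in fly cells as in mammalian ones. If engulfment needs zinc, expect inhibition by TPEN and none by the loaded form. If it needs only copper, the pattern could be identical, and we would wrongly announce a zinc requirement. Unlike the recycling assay, we cannot use cells that lack the target altogether, so we test the rival metal.

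Exposed to air, TPEN draws Cu(I) out of even tight complexes and keeps it as Cu(II). Filling TPEN with zinc stops this too, so rescue cannot name the metal.

1. Obtain PSP-2, a membrane-permeant Cu(I)-selective chelator, and preload a portion with equimolar Cu(I).
2. Find tolerated doses of both forms and of TPEN.
3. Run all three alongside vehicle, measuring cellular metals in parallel wells.
4. If free PSP-2 mimics TPEN and loaded PSP-2 doesn't, conclude that copper is implicated.
5. If only TPEN works despite confirmed copper depletion by PSP-2, pursue zinc by imaging, keeping iron and manganese as candidates.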